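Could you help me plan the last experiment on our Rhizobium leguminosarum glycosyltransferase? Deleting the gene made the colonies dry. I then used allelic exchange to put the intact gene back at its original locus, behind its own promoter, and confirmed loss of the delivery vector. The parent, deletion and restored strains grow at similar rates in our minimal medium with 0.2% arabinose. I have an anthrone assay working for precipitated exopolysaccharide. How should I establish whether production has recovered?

The usual approach is to judge rescue in one growth condition, and its flaw appears when that condition strongly induces a gene on a multicopy plasmid. An enzyme surplus can then suppress polysaccharide, although uninduced leakage would have restored it. Your gene, however, is back at its own locus under its own promoter. Arabinose is simply a carbon source here, so one condition will do.

1. Grow at least three independent cultures of each strain in your present medium.
2. Collect them at the same growth phase.
3. Precipitate and wash the polymer, process a medium blank alongside it, and express the anthrone readings per unit cell density.
4. Calculate percent recovery as 100 × (restored − deletion)/(parent − deletion).

Take the outcome at face value. Recovery to the parental level ties the defect to the deletion and argues against a mutation elsewhere. Because repair also reverses any effect on neighboring genes, check downstream expression if the gene lies in an operon. If production stays low, sequence the repaired region and look for a secondary mutation.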